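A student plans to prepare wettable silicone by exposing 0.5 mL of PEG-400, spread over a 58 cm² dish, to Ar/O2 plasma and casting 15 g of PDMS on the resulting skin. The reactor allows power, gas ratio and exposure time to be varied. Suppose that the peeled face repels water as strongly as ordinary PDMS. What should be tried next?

The procedure asks a film made on a liquid to do structural work. Surface treatment creates such a film, but support must come from below, probably where its wrinkles meet the vessel floor. Without that contact, it can collapse however suitable its chemistry.

Dividing volume by area gives 86 μm of PEG, against wrinkle troughs of 20–50 μm. Transfer fails above about 50 μm, so a search through reactor settings could wrongly suggest that the method is useless.

The student should hold the settings constant and reduce the depth to 20–30 μm. The dish is activated, weighed, flooded with 0.1 g/cm² of PEG, and drained inverted at 35° under vacuum for about an hour. At a density of 1.123 g/cm³, a 25 μm layer weighs 0.0025 × 58 × 1.123, or 0.16 g. Draining is adjusted until reweighing shows 0.13–0.20 g.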